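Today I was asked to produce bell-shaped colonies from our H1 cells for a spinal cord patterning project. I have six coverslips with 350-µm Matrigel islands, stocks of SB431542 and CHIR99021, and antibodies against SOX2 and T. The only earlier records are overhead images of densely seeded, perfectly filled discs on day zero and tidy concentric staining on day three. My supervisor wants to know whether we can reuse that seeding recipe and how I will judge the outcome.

I must start induction while the islands still have uncovered matrix, once most are at least about half occupied. The old recipe produced full discs, and those generally grow into domes. Its concentric staining is no reassurance, because confinement usually puts SOX2 in the middle and T outside even in overcrowded colonies. Crowding might upset the forces needed for protrusion, although that is unproven.

I will therefore seed fewer aggregates, feed them the next morning and look that afternoon. For coverage, I will divide the area under cells by the area of the island. The ideal value has not been pinned down, so four coverslips will go to approximately 50%, 70%, 90% and confluence. The other two are spares in case I overshoot and must reseed.

Each gets three days of 10 µM SB431542 and 3 µM CHIR99021, with fresh medium every day. I will then record markers and shape separately, using confocal side views to tell a bell on a flat base from a colony-wide bulge. Protrusion frequency and height will decide which recipe we keep.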